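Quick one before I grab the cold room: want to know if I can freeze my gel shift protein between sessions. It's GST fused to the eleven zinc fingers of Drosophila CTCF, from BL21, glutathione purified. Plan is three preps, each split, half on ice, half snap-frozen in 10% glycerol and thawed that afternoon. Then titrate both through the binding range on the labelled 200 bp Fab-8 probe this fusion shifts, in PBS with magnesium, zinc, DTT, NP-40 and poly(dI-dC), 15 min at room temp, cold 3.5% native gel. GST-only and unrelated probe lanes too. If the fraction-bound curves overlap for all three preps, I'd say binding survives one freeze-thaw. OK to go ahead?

What I want to know is whether the curves could overlap even though freezing had damaged the protein. The easiest way would be saturation, since excess protein shifts all the probe even when much of it is dead. But you are titrating through the binding range, so losing half the active molecules should move the curve roughly twofold along the protein axis. Splitting each prep also means that both halves start with the same active fraction.

Could something else be shifting the probe? GST alone and the unrelated probe cover the tag and general stickiness, and a bacterial contaminant that prefers Fab-8 in the presence of poly(dI-dC) seems unlikely. GST dimerisation may flatter the apparent affinity, but it applies to both halves, and you aren't claiming an absolute binding constant.

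The control lanes would not reveal fingers that lost zinc or oxidised during freezing and then recovered in the zinc and DTT of the binding mix. Still, your real experiments will use that same mix, so recovered protein would serve you equally well. Phosphate can limit free zinc, but the fusion already shifts this probe, and both halves meet the same buffer. I also considered glycerol carried in with the frozen half, since it can stabilise complexes. After dilution into the reaction, it is unlikely to cancel a substantial loss neatly across the whole titration in three preps.

Finally, both halves could decay equally, but a few hours on ice would have to match the freezing damage every time, which I doubt. An afternoon in the freezer says little about months of storage, although your conclusion only concerns the freezing and thawing itself.

Go ahead as planned. If the curves overlap, including their rising portions, I would be fairly confident that binding survives one freeze-thaw, with little risk of a hidden loss large enough to affect your gel shifts.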